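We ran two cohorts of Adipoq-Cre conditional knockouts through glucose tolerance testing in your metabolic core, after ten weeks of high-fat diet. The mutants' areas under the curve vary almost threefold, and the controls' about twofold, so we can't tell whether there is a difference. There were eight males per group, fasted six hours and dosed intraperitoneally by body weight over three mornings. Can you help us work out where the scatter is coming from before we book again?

My best bet is that much of the scatter comes from differences in weight gain, amplified by dosing on body weight. A 48 g mouse gets a third more glucose than a 36 g mouse, with little extra lean tissue to clear it. Next come injections that went into gut or fat, then differences between mornings or cohorts. A twofold range is not unusual on this diet, and with eight mice, one bad injection could explain the mutants' wider spread.

You can separate these with the data you have. Plot every curve individually, then plot area against body weight, marking genotype, morning, cohort and cage. A trend with weight points to obesity and dose. A curve that barely rises by 15 to 30 minutes suggests a missed injection. Shifted fasting values on one morning suggest timing or disturbance, and an odd cage suggests fighting. Look too for readings at the meter's ceiling, often 600 mg/dL, which hide real differences. If only the mutants remain scattered, check deletion in their adipocytes.

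Then reanalyse the area above each mouse's baseline, with cohort and morning in the model. Run it with and without body weight, since weight could be part of the phenotype. Apply any exclusion rule blind to genotype.

For the next booking, give 1.5 to 2 g/kg of lean mass if you can measure body composition, or a fixed dose of about 50 mg if lean mass is likely to be similar. Oral gavage avoids missed injections, but adds the incretin response. Keep the six-hour fast, with the same start time and operator, and balance littermates of both genotypes across mornings. Handle the mice for a week beforehand, and sample at 0, 15, 30, 60, 90 and 120 minutes.

Use your current standard deviation to set numbers, which will probably mean 12 to 15 per group. Collect plasma for insulin at 0 and 15 minutes too, because compensation can hide insulin resistance behind normal glucose curves.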